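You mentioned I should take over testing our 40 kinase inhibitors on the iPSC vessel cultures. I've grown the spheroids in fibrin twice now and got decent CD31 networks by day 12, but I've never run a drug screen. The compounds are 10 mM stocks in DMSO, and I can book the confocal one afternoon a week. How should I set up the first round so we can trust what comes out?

Start with a controls-only pilot, then screen all 40 compounds at two doses. Two good cultures show that the model works, but you still need to know how much untreated wells vary.

For the pilot, keep your current fibrin recipe and run about 12 wells each of 0.1% DMSO and 1 µM sunitinib, which should strongly suppress the network. Use the plates you intend to screen in, ideally 96-well imaging plates with PBS in the outer wells, and keep spheroid size and number consistent. Calculate Z' from CD31 area. Above 0.5 is excellent, and 0.3 to 0.5 is workable with replicates. Below that, improve spheroid uniformity and gel handling first.

Include a second pilot set without added VEGF and FGF2 after mesoderm induction. These spheroids can often build networks unaided, with less outward sprouting, and a compound can abolish vessels in one medium yet spare them in the other. If your line grows well both ways, screen in both. If not, use the lowest supplementation that works as the second medium.

Then test 0.1 and 1 µM in triplicate, since many kinase inhibitors lose selectivity at 10 µM. Make single-use 1000-fold stocks in DMSO so every well receives 0.1%. Put replicates on different plates in shuffled positions, with both media on each plate and six vehicle and four sunitinib wells per medium. That comes to about 12 plates, so split the work into batches, starting with 1 µM. Start dosing a day after embedding and renew the compound at every feed. If you want to study damage to established vessels, dose from day 8 instead.

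Fix on day 12 and stain for CD31 and nuclei, adding a fixable dead-cell dye beforehand to flag toxicity. Fixed plates keep for a couple of weeks in PBS at 4°C in the dark, so imaging can span several bookings. Take short stacks at 4x or 10x with identical settings, and time this during the pilot. Measure area, length and branching in Fiji or AngioTool, treating each well as one replicate and normalising to its own plate's vehicle controls in the same medium.

Call anything more than three standard deviations from vehicle in either medium a provisional hit, then confirm it with a dose response in two fresh differentiations. Photograph the wells before dosing, too, so a badly cast gel never gets mistaken for a drug effect.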